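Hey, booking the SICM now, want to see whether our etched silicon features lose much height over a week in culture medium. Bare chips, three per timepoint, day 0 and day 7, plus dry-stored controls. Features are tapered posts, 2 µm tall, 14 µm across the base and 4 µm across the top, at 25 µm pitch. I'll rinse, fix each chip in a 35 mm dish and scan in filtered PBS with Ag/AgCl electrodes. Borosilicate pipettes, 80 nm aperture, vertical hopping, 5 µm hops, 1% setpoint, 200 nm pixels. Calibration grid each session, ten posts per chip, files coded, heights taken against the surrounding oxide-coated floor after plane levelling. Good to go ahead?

Your final number is the distance from post top to floor, so I'd first ask what could move either surface. Silicon can dissolve slowly in culture medium, and if top and floor receded together, material could disappear with little change in height. However, an oxide-coated floor should be comparatively stable, and any slight recession is small beside a 2 µm post. Your question is also about how far the posts stand above their surroundings, which is exactly what this reference gives you.

Material could arrive as well as leave. Adsorbed protein may survive the rinse, but it should form a film of very roughly ten nanometres on both surfaces and largely cancel. Substantial salt deposits should show up as lumps or roughness. Further dissolution in PBS during scanning should be minor compared with a week in medium, and the day 0 and dry-stored chips get that exposure too.

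Next, the pipette has to reach both surfaces faithfully. Steep walls can trigger an early stop or cause a collision, but yours rise 2 µm over 5 µm, a slope of about 22 degrees. That is only about 80 nm per pixel, and the 5 µm hops clear the whole post. The tops span about twenty pixels and there are 11 µm of floor between bases, leaving ample flat surface for levelling and measurement.

Finally, silicon and oxide could differ in surface charge and shift where the pipette stops. In PBS, the double layer is roughly a nanometre thick, while a 1% setpoint keeps the tip tens of nanometres away, so any offset should be small. The grid covers calibration drift between sessions.

I'm fairly confident that none of these risks would hide or mimic an appreciable loss of height. Go ahead and book it as planned.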